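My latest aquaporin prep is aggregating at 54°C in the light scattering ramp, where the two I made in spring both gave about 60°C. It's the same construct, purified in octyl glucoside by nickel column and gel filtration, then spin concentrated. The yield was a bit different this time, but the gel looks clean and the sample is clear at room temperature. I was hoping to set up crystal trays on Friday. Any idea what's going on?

My best bet is a different detergent concentration after spin concentration. A different yield usually means a different concentration factor, and octyl glucoside micelles can be partly retained, especially at 30 kDa cutoffs or below. Excess OG can destabilize the protein without showing on a gel. Extra detergent can also delay aggregation, so the direction needs testing for your aquaporin.

Next, check that you scanned at the same protein concentration and ramp rate, since more protein at fixed detergent or slower heating lowers the apparent transition. Match both protein and OG concentrations, as the same ratio can still give different transitions. The other candidate is greater lipid loss, from longer washes or more detergent per gram of membrane.

Compare concentration factors in your notes, then scan the concentrate beside any unconcentrated peak fraction at matched protein concentration. Also add an extra 1% OG to one aliquot. If the transition rises, the spring preps may simply have carried more OG. If it falls, dialyse overnight against fresh buffer with about 1% OG, safely above its CMC of roughly 0.6 to 0.7%. Alternatively, repeat gel filtration and concentrate only the peak centre with a 50 or 100 kDa cutoff, keeping the flow-through. If that doesn't help, try adding about 0.1 mg/mL lipid to an aliquot.

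I'd still set trays on Friday if a sample left overnight at tray temperature gives a symmetrical tetramer peak, as 54°C is respectable. Save some as it is and screen both versions, watching for oily drops that suggest excess detergent.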